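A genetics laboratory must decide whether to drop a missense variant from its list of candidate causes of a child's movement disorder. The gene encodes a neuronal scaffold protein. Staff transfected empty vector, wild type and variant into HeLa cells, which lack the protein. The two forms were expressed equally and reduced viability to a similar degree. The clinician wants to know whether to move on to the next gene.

Cells lacking a protein may still express a paralog that does its job.

**Can the variant be dropped?** Not yet. Added wild type plus a paralog may reach toxic combined activity, concealing the variant's own toxicity.

**What should staff do?** They should measure paralogs. If one is abundant, they should repeat all three transfections with control and paralog siRNA, normalizing to vector within each siRNA.

**Which outcome would implicate the variant?** If knockdown returns wild type to baseline while the variant still kills, that supports toxic gain of function. An inactive variant would resemble vector.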